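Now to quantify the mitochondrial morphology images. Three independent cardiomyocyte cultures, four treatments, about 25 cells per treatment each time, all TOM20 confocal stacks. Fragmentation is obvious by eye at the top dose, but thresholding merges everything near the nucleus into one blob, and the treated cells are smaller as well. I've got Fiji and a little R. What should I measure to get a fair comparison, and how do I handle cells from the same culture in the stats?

I'd make mean skeleton length per mitochondrion, measured outside the perinuclear region, your primary readout. Support it with objects per 100 µm of skeleton and junctions per unit length, which depend less on cell size than raw counts do. Report cell area and the fraction occupied by mitochondria separately.

Blind the filenames, outline each cell and exclude the crowded center by a rule that scales with size, such as the inner third of the distance from nuclear edge to cell edge. Record how much TOM20 signal this excludes, since treatment may itself cause clustering. Also score whole cells as tubular, intermediate or fragmented, which checks that the periphery is representative and gives you a fallback if segmentation fails.

In Fiji, subtract background with a rolling ball radius of about 1 to 2 µm, smooth lightly and use a local threshold, which separates neighbors better than a global one. The Mitochondria Analyzer plugin handles thresholding and skeleton measurements. Tune it on a few control and top-dose cells, then freeze the settings. Work in 3D if your z steps are around 0.3 µm or finer. Otherwise, use a consistently chosen single plane, because maximum projections create false connections.

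For statistics, your n is three cultures. Average the cells for each treatment within each culture, log transforming lengths first, to give twelve values. Fit lm(value ~ treatment + culture), then use emmeans for Dunnett comparisons against control and report fold changes with confidence intervals. If cell numbers are very uneven, use lmer(value ~ treatment + (1|culture) + (1|culture:treatment)) on individual cells. That last term stops cells counting as independent treatment replicates. If the treatments form a dose series, a planned trend test usually has more power.

Plot cells as faint points colored by culture, with culture means on top. Finally, plot your readout against cell area. If treated cells have shorter mitochondria than similarly sized controls, shrinkage alone is unlikely to explain the result.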